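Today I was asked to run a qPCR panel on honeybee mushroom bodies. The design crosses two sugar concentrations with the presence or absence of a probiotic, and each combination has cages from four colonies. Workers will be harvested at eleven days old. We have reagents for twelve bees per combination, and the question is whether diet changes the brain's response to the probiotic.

With twelve bees per combination, a few unusually mature ones could pass for an interaction. Caged workers of one age divide into nurse-like and forager-like types within about eight days, and the mushroom body region is where their expression differs especially strongly. Normalizing to reference genes won't remove that, because the difference is biological.

I therefore need each bee's type before committing reagents. I'll oversample randomly, record body and gut weights, and have the hypopharyngeal glands scored blind. Each unwashed, gutted abdomen gets a ten-minute hexane extraction for gas chromatography–mass spectrometry. Ward clustering of relative hydrocarbon abundances, with hive nurses and returning pollen foragers included, will supply the labels. I'll trust them more if the forager-like cluster is lighter and has withered glands.

Next I'll test whether the treatments predict type, using a binomial mixed model. If they don't, all four combinations get the same mix. If they do, matching would erase some real response, so I'll draw randomly and report fits with and without type.

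My model is expression ~ diet × probiotic + type + plate, with random effects for cage within colony.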